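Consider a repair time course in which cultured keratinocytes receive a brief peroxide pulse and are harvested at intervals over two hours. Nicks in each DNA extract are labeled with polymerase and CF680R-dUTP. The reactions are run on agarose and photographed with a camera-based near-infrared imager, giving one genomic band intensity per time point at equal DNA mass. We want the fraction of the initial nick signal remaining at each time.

A camera sums all fluorescence at a position. Free nucleotide has migrated away, but impurities in the dye stock can comigrate with genomic DNA. With incorporated signal S and impurity signal B, the intensity is

I(t) = S(t) + B.

If the true fraction remaining is f = S(t)/S(0), and B is constant, then

I(t)/I(0) = f + (1 − f) × B/[S(0) + B].

The added term makes repair look incomplete. Dividing both intensities by a calibration slope changes nothing, because the slope cancels.

We therefore remove B physically. Pass each stopped reaction through a P30 gel-filtration spin column before loading. Expect to need this with CF680R-dUTP and with some Atto680-dUTP batches.

Since B has no established size, run no-DNA and no-polymerase controls with full dye, both purified and unpurified. Repeat the cleanup unless the purified controls are nearly blank. Columns vary in recovery, so remeasure the DNA and compute

D(t) = [I(t) − no-polymerase intensity] / (in-gel calibration slope × micrograms in the band).

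Then D(t)/D(0) estimates f.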